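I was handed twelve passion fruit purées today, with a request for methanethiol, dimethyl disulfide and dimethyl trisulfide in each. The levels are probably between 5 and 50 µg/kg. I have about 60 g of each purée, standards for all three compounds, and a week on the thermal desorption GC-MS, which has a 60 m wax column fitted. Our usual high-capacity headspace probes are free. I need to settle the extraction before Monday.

My instinct is to grab the carbon-containing probe, but its coating does not guarantee thiol recovery. Ours have steel cores, and such probes can show no methanethiol even far above my range. A big trisulfide peak would not reassure me either, since it might come from oxidized thiol. That mechanism is only a suspicion.

I will use an SPME thin film for area and a single glass-jacketed PDMS stir bar for capacity, conditioned under nitrogen for an hour at 230 °C. They will hang at a fixed depth over 3 g of purée and internal standard in a closed 20 mL vial. I will allow 150 minutes at 40 °C without stirring, as cooler extraction tends to hurt recovery and precision. Then both go into the same tube for splitless desorption at 240 °C.

Other labs have had mixed outcomes, so Monday is for testing. Can I see a 10 µg/kg spike of methanethiol alone, and does it raise either polysulfide? I will also try 60 to 180 minutes to find the plateau before calibrating in purée.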